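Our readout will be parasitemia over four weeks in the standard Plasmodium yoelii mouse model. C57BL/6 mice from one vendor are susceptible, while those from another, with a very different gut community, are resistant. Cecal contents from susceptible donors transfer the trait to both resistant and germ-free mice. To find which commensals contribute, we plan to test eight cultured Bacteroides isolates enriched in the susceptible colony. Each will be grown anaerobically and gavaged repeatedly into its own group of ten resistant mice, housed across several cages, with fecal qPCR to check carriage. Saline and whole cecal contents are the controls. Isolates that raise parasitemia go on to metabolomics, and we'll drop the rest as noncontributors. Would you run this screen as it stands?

The transfer results show that susceptibility can be imposed on resistant mice, so these recipients are reasonable. Several cages per group limit cage effects, saline covers repeated gavage, and four weeks should capture the parasitemia curve. An established community might exclude an incoming isolate, but repeated dosing helps, and qPCR should flag a failure.

What else separates an isolate arm from my positive control? Whole cecal contents deliver the candidate together with its partners and their metabolites, and may displace protective residents. A cultured isolate arrives alone in a very different community. So I'm testing whether each strain is sufficient in a resistant gut, while the decision to drop it assumes I've tested whether it contributes in a susceptible one.

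Is that gap likely to matter here? Bacteroides share polysaccharide breakdown products, feed other fermenters and change their output with their neighbors. A strain could colonize well and be essential to the effect, yet do nothing without those partners. Nothing so far shows that one organism can carry the trait, since the successful transfers used whole communities. Carriage and the cecal control could both look perfect while all eight arms came out flat, and I'd discard real contributors.

Pooling the eight would catch cooperation among them but miss partners from other genera. Colonizing germ-free mice with single strains would remove partners altogether. I need the susceptible community present at a level that leaves room for an isolate to increase parasitemia. A diluted cecal inoculum could provide that, although it may regrow to full effect, so the dose needs establishing first.

I wouldn't run the screen as it stands. I'd titrate susceptible cecal contents to a weak effect, then test each isolate on that background against the background alone, keeping the saline and full-dose controls. Isolates that raise parasitemia would go to metabolomics, and the rest would stay banked as unresolved candidates.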